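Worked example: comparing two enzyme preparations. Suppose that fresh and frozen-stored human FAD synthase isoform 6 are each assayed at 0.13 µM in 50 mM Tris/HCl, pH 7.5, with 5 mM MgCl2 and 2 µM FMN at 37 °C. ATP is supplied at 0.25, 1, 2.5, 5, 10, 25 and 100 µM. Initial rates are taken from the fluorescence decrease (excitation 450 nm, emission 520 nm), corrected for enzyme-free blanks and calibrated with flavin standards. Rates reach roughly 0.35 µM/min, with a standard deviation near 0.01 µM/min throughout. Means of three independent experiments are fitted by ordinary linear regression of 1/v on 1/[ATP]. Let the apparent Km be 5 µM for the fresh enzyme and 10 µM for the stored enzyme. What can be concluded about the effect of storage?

These fits do not establish that storage changed Km. The twofold difference could easily come from noise magnified by the double-reciprocal regression.

The fitting method would matter little if every rate were large relative to its error, so consider the smallest. Taking Vmax as roughly 0.37 µM/min, the expected rates at 0.25 µM ATP are about 0.018 µM/min for a Km of 5 µM and 0.009 µM/min for a Km of 10 µM. The standard error of a mean of three is about 0.006 µM/min, or one third to two thirds of those rates.

Taking reciprocals gives this poorly measured point the greatest influence. It lies at 1/[ATP] = 4 µM⁻¹, while all the others lie between 0.01 and 1, so it largely sets the slope. If the true Km were 5 µM and this one rate came out at 0.014 µM/min, its reciprocal would rise from about 57 to 71. The slope would increase from roughly 13.5 to 17 and the intercept would fall from 2.7 to 1.7. Their ratio, Km, would become about 10 µM. A deviation smaller than one standard error can therefore produce the entire apparent effect.

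Refit the individual, untransformed rates to the Michaelis–Menten equation by nonlinear regression, using equal weights because the standard deviation is constant. Then compare a shared Km with separate values, allowing each preparation its own Vmax. The existing measurements between 2.5 and 25 µM ATP should be precise enough to reveal a real twofold change.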